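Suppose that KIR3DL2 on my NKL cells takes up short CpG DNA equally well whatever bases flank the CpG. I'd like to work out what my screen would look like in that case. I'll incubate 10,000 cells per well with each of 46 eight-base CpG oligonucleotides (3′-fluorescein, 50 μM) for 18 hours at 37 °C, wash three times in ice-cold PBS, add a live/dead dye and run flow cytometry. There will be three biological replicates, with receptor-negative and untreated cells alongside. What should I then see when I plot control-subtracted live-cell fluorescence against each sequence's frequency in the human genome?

You should see a roughly horizontal band of 46 points. Rare and common sequences would give about the same control-subtracted fluorescence, with a slope and correlation near zero. The band should sit above zero, provided that KIR3DL2 adds measurable uptake beyond that of receptor-negative cells given the same oligonucleotide.

Genomic frequency is just a property of each sequence, so if the receptor is indifferent to the flanking bases, ordering the sequences by frequency gives no trend in uptake. Every well gets the same length of DNA at the same concentration for the same time. The untreated cells define autofluorescence, and the receptor-negative cells estimate pinocytosis and nonspecific sticking, which could be substantial after 18 hours at 50 μM.

Fluorescein is a sizeable addition to an eight-base oligonucleotide, roughly a fifth of the DNA's mass, so you might wonder whether it could create apparent preferences. However, all 46 carry the same dye at the same end, so any help or hindrance to uptake should mainly raise or lower the whole band. To tilt it, the tag's effect would have to vary with sequence and also track genomic frequency. Neighbouring bases, especially guanine, can change its brightness somewhat, but that is more likely to add modest scatter than to produce a convincing trend.

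Plot the mean of the three replicate median fluorescences for each sequence against log frequency. Expect a few points to look high or low, with much of the ranking reshuffling between replicates. With 46 sequences, chance alone will usually give a correlation between about −0.3 and +0.3, and the confidence interval for the fitted slope should include zero.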